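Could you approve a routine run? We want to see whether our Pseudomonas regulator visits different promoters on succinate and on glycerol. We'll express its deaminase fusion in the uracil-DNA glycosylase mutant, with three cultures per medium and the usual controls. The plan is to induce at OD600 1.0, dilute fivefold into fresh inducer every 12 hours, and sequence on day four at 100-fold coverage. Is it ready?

I'd pause over the stretch of growth between creating your signal and reading it. Whenever marked cells leave fewer marked descendants than the rest leave unmarked ones, a final count understates them. People tracking root bacteria meet this when a marker plasmid disappears during growth without antibiotic, making a good coloniser look poor.

Your marks stay in the chromosome, but they are mutations and can slow their carriers. If they cost more on glycerol, they could fade faster there, and you would report a change in binding that never occurred.

Editing in this system can reach its maximum at about 24 hours and then drop across promoters despite fresh inducer, probably because edited cells are outcompeted. Before committing to day four, run a pilot in each medium. Keep pellets at 12, 24, 48 and 96 hours, and score the most edited base of several strong and weak targets by Sanger sequencing. Then harvest each medium at its measured peak.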